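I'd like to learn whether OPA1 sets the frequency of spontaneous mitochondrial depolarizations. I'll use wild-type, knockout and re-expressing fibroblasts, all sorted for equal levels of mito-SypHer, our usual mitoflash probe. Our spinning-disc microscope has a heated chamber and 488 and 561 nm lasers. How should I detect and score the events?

You needn't fear that uneven probe expression will skew things, since the lines are sorted to match.

What matters more is that your usual probe sees a consequence of the event, which the modified cell has to supply. Disturb the cell broadly and that supply may change independently. People testing protein breakdown meet this with MG132: prolonged high doses can lower a protein expected to accumulate, because its messenger RNA unaccountably falls.

For you, the vulnerable link runs from depolarization to the matrix pH rise seen as a flash. OPA1 knockouts can depolarize at the normal rate and hardly flash at all. Re-expression can partly restore flashes, which would make the wrong conclusion look confirmed. Other groups' findings are inconsistent, so establish what your lines do.

Record SypHer and 20 nM TMRM simultaneously in every cell, at 37°C and at least one frame per second. Define events as abrupt, reversible TMRM losses, counting each synchronous region once. Call an event coupled if SypHer rises above noise within about a frame. Gather 60–200 events per line across three or more experiments, and compare depolarizations per minute and the coupled fraction separately.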